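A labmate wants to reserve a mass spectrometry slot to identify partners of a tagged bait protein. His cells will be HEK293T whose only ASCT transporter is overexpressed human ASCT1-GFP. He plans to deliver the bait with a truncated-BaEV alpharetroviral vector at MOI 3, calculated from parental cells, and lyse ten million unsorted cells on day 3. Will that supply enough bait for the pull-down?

Almost certainly not. Expect only about ten thousand of those cells to carry bait. The parental titre chiefly measures ASCT2 entry, and human ASCT1 admits this vector hundreds of times less efficiently in HEK293T. Spinning the vector onto the cells adds several-fold, which still leaves the lysate mostly empty of bait.

Keeping BaEV would require measuring the background-corrected positive fraction on his own line and rescaling from it. His pull-down needs only delivery, however, and VSV-G works without ASCT2. He should repackage with VSV-G, confirm expression, and then reserve the slot.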